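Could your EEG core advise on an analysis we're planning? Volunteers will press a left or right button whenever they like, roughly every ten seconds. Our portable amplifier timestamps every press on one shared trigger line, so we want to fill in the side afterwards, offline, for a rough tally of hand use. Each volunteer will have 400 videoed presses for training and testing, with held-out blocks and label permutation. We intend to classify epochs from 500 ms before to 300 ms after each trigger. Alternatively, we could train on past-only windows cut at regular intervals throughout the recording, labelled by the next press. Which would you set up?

Your amplifier already records when each press happens, so the only missing information is the side, and you will recover it after the recording is complete. Past-only windows cut at regular intervals belong to real-time decoding, where the system does not know when a movement is coming and cannot see future samples. In that setting, training on press-aligned epochs gives a misleading estimate because the alignment is unavailable in use. For you, every press to be labelled will have a trigger and data on both sides of it, just like the training presses.

The interval from 500 ms before to 300 ms after should capture lateralized motor preparation, changes in sensorimotor rhythms, and activity from execution and touch. Using the period after the press is legitimate because you are making no claim about prediction. Regular windows would often fall several seconds before the movement, possibly before the volunteer had chosen a hand, so they would dilute the training set and discard some of the best signal.

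The trigger could give away the answer if each button had its own code, but yours share one line. Eye or muscle activity might contribute to classification, which would matter for a claim about cortical sources but does no harm to a tally collected under the same conditions. With presses about ten seconds apart, the 800 ms epochs will not ordinarily overlap. Held-out blocks guard against slow drift flattering the accuracy, and permutation supplies a chance reference. Four hundred videoed presses per volunteer is a reasonable amount for a simple two-class model, and your planned testing will show how well the portable system performs for each person.

I would set up the trigger-locked epochs, from 500 ms before to 300 ms after each press, with the validation you have described.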